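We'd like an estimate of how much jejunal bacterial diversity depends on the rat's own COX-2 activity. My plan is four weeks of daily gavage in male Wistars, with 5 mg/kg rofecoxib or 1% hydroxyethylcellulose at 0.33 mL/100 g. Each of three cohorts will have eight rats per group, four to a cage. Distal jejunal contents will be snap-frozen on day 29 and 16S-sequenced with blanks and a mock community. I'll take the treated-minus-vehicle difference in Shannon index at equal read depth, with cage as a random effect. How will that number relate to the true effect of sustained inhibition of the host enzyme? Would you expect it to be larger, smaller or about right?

I'd expect it to be about right, with no strong reason for it to run large or small. At this dose rofecoxib inhibits COX-2 while largely sparing COX-1, and both groups share the vehicle, gavage stress and sequencing biases.

What I'd want to think through is whether the drug could act on the bacteria themselves, since that would be counted as a host effect. You're giving about 1.5 mg/mL, which sounds high, but it's a suspension. Rofecoxib dissolves poorly, so the free concentration in the lumen should be roughly tens of micromolar at most, and it falls as the drug is absorbed. A 250 g rat gets only 1.25 mg a day, and the distal jejunum sees a passing fraction of that. To shift diversity this way, rofecoxib would have to be a fairly potent antibacterial, and it has no recognised activity of that kind. Celecoxib can inhibit some Gram-positive bacteria, but that is a property of that particular molecule and doesn't follow from blocking COX-2. So I wouldn't discount your estimate for it.

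Equal read depth makes the Shannon values comparable, and the blanks will show whether reagent DNA matters in these fairly sparse samples. You have six cages per treatment, and the cage term lets the interval reflect that. Include cohort as a block, and report the difference with its confidence interval as your estimate of the effect of four weeks of host COX-2 inhibition.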